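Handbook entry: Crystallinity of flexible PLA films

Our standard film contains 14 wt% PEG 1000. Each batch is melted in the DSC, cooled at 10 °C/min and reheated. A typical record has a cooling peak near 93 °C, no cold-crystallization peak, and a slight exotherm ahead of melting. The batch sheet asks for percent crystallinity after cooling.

1. Assign the cooling crystals to α, because PEG allows this form below 100 °C. Choosing α′ inflates the result by roughly 30% of its value.
2. Divide the cumulative cooling heat per gram of PLA by Δhα(T) = 45.7 + 0.74T − 0.0011T² (J/g, T in °C), since this enthalpy varies with temperature. Record the maximum.
3. Count reheating gains separately as α′. These crystals grow without a visible peak and can explain the late exotherm.
4. Mark both assignments as assumed until checked by diffraction, because direct evidence covers only one formulation.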